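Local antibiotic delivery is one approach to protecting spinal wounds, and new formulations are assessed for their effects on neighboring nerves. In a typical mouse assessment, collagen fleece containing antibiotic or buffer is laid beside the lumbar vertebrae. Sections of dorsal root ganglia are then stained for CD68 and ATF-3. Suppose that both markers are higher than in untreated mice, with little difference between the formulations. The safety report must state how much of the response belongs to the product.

The product consists of fleece, buffer and antibiotic, but comparing the two formulations tests only the antibiotic. Buffered collagen can itself cause macrophages to gather in ganglia and nerves that appear to lie beyond its reach. Assigning the shared response to surgery could therefore make the product seem more inert than it is. ATF-3 does not justify that assignment, because an operation with no implant can switch it on equally while drawing fewer macrophages.

The decisive measure is to include sham mice whose spines are exposed in exactly the same way and closed without fleece. Run them alongside both implanted groups. Untreated mice or contralateral ganglia supply a baseline, but do not reproduce the local operation.

Harvest on about the first, third and seventh days. Injury markers appear early, drug-related transcripts may peak in the middle, and macrophages may stand out only at the end. Express CD68-positive cells per square millimeter of ganglion and of spinal nerve, because whole-tissue CD68 mRNA can blur a real difference in cell numbers.

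Next, divide each response into three parts. Sham minus baseline gives the part due to surgery. Buffer fleece minus sham gives the part due to the implant. Antibiotic fleece minus buffer fleece gives the part added by the drug. The last two together belong to the product. Examine each marker independently, since extra macrophages at an unchanged ATF-3 level point beyond operative injury.

Before labeling the response adverse, check whether it coincides with pain behavior and inflammatory gene expression. Late macrophages without either may be involved in clearance or healing.

These expectations rest on sparse rat evidence, so the sham comparison must establish the size of the effect for this fleece in mice. Further groups are needed to examine the buffer (fleece with saline) or an interaction between drug and carrier (antibiotic without fleece). If no shams are available, the report should identify the soaked fleece as a probable contributor whose effect is confounded with surgery.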